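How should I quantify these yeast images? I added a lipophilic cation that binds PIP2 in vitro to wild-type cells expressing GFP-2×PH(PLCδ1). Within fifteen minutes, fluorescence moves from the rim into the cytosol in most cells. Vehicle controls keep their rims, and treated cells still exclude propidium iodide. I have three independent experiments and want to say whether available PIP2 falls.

Count the percentage of cells with labeled rims, scoring over 100 per condition in each experiment, and report vehicle minus treated with its uncertainty.

Extra work is needed when a suspected binder leaves the rim intact, because the probe may be outcompeting it. In that case, you would first lower PIP2 partway with a weak enzyme. Your compound already displaces the probe in normal cells, so the direct comparison is appropriate. It supports reduced availability, although distinguishing sequestration from depletion requires measuring total PIP2.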